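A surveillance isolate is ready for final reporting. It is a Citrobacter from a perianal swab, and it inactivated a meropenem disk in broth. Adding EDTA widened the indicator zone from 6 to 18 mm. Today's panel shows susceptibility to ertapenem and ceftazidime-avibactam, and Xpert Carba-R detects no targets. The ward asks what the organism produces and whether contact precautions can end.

The usual response is to let the PCR and MICs overrule the disks, but this can miss a metallo-β-lactamase (MBL). IMP-27 escapes Carba-R, and its producers can be susceptible to both drugs. Trusting the disks alone is also unsafe. Heavy suspensions can destroy meropenem through a chromosomal class A enzyme such as SED-1, while EDTA possibly acts by suppressing the cells. How often that occurs is unknown.

Keep precautions, review the meropenem and imipenem MICs, and establish the class using known serine and MBL controls.

- Repeat the inactivation test with imipenem and imipenem-relebactam disks. Restoration by relebactam favors a serine enzyme.
- Hold a meropenem disk with a 10 µL loopful in 400 µL water for two hours, with and without 50 mM EDTA, before plating. EDTA itself may widen the zone, so compare with the controls and disregard the 5 mm rule.
- Sequence if doubt persists. NG-Test CARBA 5 detects IMP-27 only variably, so a negative strip cannot settle it.

Close the report only when inhibitor tests or sequencing support a conclusion.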